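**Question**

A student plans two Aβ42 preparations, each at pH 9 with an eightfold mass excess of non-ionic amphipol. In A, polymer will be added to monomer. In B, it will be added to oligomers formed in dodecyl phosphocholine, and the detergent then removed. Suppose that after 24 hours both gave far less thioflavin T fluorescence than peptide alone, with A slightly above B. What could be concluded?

**Model answer**

The measurement depends on a probe reaching a structure whose surroundings have been changed. A weak signal then has two explanations, since the structure may be either absent or inaccessible. Thus, in mouse eggs recovering without microtubules, labelling of DNA breaks declines despite lasting damage, probably because the enzyme cannot penetrate the disordered chromosomes.

Here the polymer might deny the dye access to fibrils. Inhibition would be overstated, and unlike preparations judged equivalent.

The readings alone establish only reduced fluorescence. It is known, however, that route A produces abundant fibrils with just a slight rise, possibly because amphipol coats them, whereas route B remains fibril-free. The small gap could therefore conceal opposite outcomes.

The student should image A, B, peptide alone and polymer alone by negative-stain electron microscopy at 24 hours, surveying several fields. Fibrils in A would show that the dye under-reports. Their absence in B would support suppression for that preparation only.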